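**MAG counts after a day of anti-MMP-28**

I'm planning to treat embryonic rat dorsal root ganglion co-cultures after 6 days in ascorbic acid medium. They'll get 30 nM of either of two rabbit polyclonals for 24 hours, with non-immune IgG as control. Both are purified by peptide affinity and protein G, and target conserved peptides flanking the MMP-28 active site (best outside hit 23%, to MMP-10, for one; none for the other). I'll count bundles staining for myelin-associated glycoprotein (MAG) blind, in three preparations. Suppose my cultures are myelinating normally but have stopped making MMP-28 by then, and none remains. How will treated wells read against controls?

The detail that stands out is that both peptides flank the active site. Matrix metalloproteinases have similar catalytic domains, and Schwann cells and neurons make other family members, including MMP-2 and MMP-9, that can influence myelination. With MMP-28 absent, an antibody that inhibited one of those relatives could still shift your counts.

For that to happen, the relative would need to present a closely similar epitope on its folded surface, and the antibody would need to bind it tightly enough to block activity. Your sequence comparisons argue strongly against this. A best match of 23% is only about one residue in four, far short of the close resemblance usually needed, and the second peptide has no outside hit at all. Peptide affinity purification also removes most of the unrelated antibodies in the rabbit serum. At 30 nM, roughly 4.5 μg/ml IgG, a weak cross-reaction with micromolar affinity would occupy only a few percent of another enzyme. Cross-inhibition is therefore an unlikely source of any measurable change, particularly with both antibodies.

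That leaves the antibodies with nothing to neutralise. They could increase myelination by relieving inhibition from MMP-28 only if some enzyme were present during the treatment, and you have specified that none is being made and none remains. Any general effect of adding rabbit IgG is shared by the non-immune control.

Wells given either antibody should therefore read the same as controls, with treated-to-control ratios near 1.0 within the normal scatter among wells and your three preparations. MAG-positive bundles will be present and may continue to accumulate over the 24 hours, but they will do so at the same rate in all three groups.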